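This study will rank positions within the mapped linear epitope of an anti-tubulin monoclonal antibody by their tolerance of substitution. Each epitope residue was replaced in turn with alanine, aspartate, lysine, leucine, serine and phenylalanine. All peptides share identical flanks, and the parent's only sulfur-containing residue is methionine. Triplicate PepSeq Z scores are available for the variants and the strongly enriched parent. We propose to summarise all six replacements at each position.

A position-independent loss of enrichment is a concern when a substitution introduces a lone cysteine. None of our six replacements does so, and the parent contains none, so no cysteine penalty needs estimating. The flanks are also constant, which removes flanking changes as a source of variation.

We will therefore proceed as proposed. We will average each variant's replicates, divide by mean parent Z, and rank positions by the median of all six ratios. Positions where most replacements reduce the signal to background will be reported as critical for recognition.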